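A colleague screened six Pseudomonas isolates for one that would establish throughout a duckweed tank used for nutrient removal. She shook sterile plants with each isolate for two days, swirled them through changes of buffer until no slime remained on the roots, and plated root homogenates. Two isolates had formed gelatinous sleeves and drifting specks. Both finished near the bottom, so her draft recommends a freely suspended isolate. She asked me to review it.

The recommendation is premature. Her counts describe cells that withstand repeated washing, and the discarded sleeves may have held most of those two populations. Pieces that detach easily may also seed other plants, which is what the tank needs.

I suggest first photographing colonized roots in place and again after two slow dips. Support for this concern comes from hydroponic derivatives of a single Bacillus strain, so she needs to see whether her Pseudomonas isolates shed too. There is no correction factor for the old numbers.

She should then colonize two sets of at least six plants per isolate and dip them all identically. One set is counted immediately. Each remaining plant goes into fresh medium beside an identifiable sterile plant, with nothing else added. After 48 hours at about 90 rpm, she should dip the recipient's root, disperse its bacteria, check microscopically for clumps, and plate.

If mean log CFU/mm picks different winners and shedding is heavy, the recipient result deserves more weight. A tank test should confirm the choice.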